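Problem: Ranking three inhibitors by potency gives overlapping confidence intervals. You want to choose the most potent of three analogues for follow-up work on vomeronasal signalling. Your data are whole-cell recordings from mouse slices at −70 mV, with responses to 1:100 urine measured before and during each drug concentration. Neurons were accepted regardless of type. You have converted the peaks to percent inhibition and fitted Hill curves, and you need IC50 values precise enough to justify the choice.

Each point on these curves comes from dividing one measured current by another. With dilute urine at −70 mV, the control current is typically just 2–4 pA. A 20% reduction is then around 0.6 pA, comparable to recording noise, and that uncertainty passes into every IC50. Refitting cannot restore the missing signal, and holding at −100 mV still leaves a small current. Check your raw peaks. If they are a few picoamperes, collect the curves again with a larger response.

1. Replace urine with 10 nM 17β-estradiol 3,17-disulfate (E1050), freshly diluted from DMSO into extracellular solution. Plan for about 500 pA, so that 20% inhibition removes about 100 pA. Do not assume another single ligand will do as well.
2. Look for responders among apical V1R neurons, with calcium imaging if it helps. They are much rarer than urine responders, at roughly 10% at best and sometimes under 1%.
3. Deliver focal 5 s pulses at −70 mV. Confirm amplitude and stability with your own strain and internal, as the large currents are documented only in a small sample of genetically modified mice.
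4. Equalize vehicle across all solutions, then use repeated control pulses to measure recovery time, rundown and the coefficient of variation (CV).
5. Set the pulse count per condition, n, so that CV × √(2/n) is less than about 0.07. Closely matched analogues may demand better precision.
6. At each concentration, calculate block as 1 − I(drug)/I(control), using the same neuron's control, and verify recovery after washout.
7. Refit each analogue. If block approaches completion, use block = 1/[1 + (IC50/c)^h], where c is concentration and h is the Hill slope. Compare potencies with neurons as the replicates, and leave analogues unranked if their difference remains uncertain.

The ranking applies to apparent IC50 values in steroid-sensitive neurons. It does not establish direct TRPC2 block or potency in basal V2R cells.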